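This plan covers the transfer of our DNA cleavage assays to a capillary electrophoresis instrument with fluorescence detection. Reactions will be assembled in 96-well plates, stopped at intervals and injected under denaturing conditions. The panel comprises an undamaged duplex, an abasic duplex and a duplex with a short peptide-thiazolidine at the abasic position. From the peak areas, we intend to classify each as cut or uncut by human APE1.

The plate layout will treat buffer as the main variable. A single standard mix would probably misclassify the adduct, since 10 mM magnesium nearly shuts down its incision, and neither micromolar enzyme nor a sensitive detector corrects that.

Half the wells will contain 10 mM MgCl2 at pH 7.5, and half 0.1 mM MgCl2 at pH 6.8, allowing for EDTA brought in with stocks. Freshly annealed duplexes will receive 0.1 to 600 nM APE1 at 30°C, with sampling over 40 minutes. We expect the low-magnesium rate to plateau near 20 nM, beyond which we will lengthen the incubation. That figure rests on one sequence context, so our titration will check it.

We will divide the adduct peak by total strand signal, because contaminating abasic DNA yields the same 5′-labelled product. Loss must exceed that in enzyme-free wells and in wells with 10 mM EDTA replacing magnesium. A 3′-labelled run must also show a peptide-bearing fragment distinct from the abasic product peak.

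Each classification will name its buffer. Resistance requires both buffers to fail despite excess enzyme, long incubation and a cleaved abasic control.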